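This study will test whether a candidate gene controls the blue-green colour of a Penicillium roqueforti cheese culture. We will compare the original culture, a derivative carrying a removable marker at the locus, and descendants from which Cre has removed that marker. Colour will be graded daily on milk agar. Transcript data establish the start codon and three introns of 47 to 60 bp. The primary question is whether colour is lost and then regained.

Recovery will be assessed in lines whose cassette was inserted about 7 bp upstream of the start codon, with no deletion or added start codon. Intronic insertion could also abolish colour, but the loxP remaining in such short introns can markedly depress function despite conserved splicing signals, confounding the comparison. An upstream remnant is expected to be nearly neutral. Because that expectation has slender support and is not consistent across laboratories, we will first compare the timing and depth of colour in several PCR-verified excisants and both control strains, equally inoculated, before fixing the recovery criterion.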